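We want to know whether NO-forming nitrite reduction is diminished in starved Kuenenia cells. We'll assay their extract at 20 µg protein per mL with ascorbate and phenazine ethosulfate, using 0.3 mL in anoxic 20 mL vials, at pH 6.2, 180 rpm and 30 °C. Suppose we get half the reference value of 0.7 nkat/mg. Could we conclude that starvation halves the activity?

Your sample would differ from the benchmark in handling as well as in history. Handling that is meant to help tends to escape scrutiny, yet it can push a result either way, and its effect is then credited to the biology.

The reference applies to standing vials, whereas yours are shaken. You might expect better NO removal to make your estimate generous, but shaking lowers activity in Kuenenia assays. Little is known about this, including why or by how much, so it could explain some or all of your shortfall. You could report a starvation response that doesn't exist.

Retain the generous headspace, which does help, and turn the shaking off unless a direct test shows a gain. Incubate extracts of starved and fed cells together, at equal protein concentrations, motionless and dark for two to four hours. Base your conclusion on their linear, blank-corrected rates.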